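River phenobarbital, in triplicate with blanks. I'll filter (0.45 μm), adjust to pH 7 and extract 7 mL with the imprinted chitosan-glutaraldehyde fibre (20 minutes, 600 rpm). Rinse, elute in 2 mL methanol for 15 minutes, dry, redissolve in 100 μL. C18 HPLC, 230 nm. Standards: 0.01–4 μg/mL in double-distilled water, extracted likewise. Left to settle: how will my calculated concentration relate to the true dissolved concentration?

I'm looking at a calibration built on clean water, which assumes that the fibre takes up the same fraction of phenobarbital from river water. Extraction needn't be complete, because the standards share the rinse, elution and drying losses, as well as the nominal seventyfold concentration.

Does river water differ enough to break that assumption? It contains roughly a few milligrams per litre of organic matter, which might occupy sites or absorb at 230 nm. For a 20% low bias, it would have to remove about a fifth of the fibre's effective uptake. Humic material can stick to chitosan, but it fits phenobarbital-shaped cavities poorly, and cross-linked chitosan carries limited charge at pH 7. A fibre that responds proportionally up to 4 μg/mL also has spare capacity at lower levels. The rinse, methanol elution and C18 separation should remove much of the background, so I expect a small effect in ordinary river water.

I also wonder about ionisation. Phenobarbital has a pKa near 7.3, so it is about two-thirds neutral at pH 7 and almost wholly neutral in slightly acidic distilled water. That would matter if only the samples were adjusted, but I take "extracted likewise" to include bringing the standards to pH 7, which removes the difference.

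Finally, I consider the range. The lowest standard is 10 μg/L, whereas rivers without a strong local source generally carry well under 1 μg/L. That limits which samples can be quantified, without biasing those within range.

I expect the calculated concentration to approximate the true dissolved concentration between 0.01 and 4 μg/mL, perhaps reading slightly low, by roughly 10% or less. Read it directly from the extracted calibration, with no further recovery or enrichment correction. A spiked portion of filtrate would confirm the agreement for this river, and anything below the lowest standard should be reported as less than 0.01 μg/mL.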